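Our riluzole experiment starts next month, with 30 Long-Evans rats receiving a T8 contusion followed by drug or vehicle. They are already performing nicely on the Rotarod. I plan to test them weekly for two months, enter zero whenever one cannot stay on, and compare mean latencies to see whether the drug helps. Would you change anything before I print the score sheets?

Add an "attempted?" column, completed blind before latency. A third to a half of trained rats may not try after contusion, and scoring them zero adds noise and dilutes group differences.

Fix the rules now. An attempt means grasping with the forepaws and trying to stay on, a reasonable but unvalidated criterion that a second rater should check on video. Trying and immediately failing scores 0 s. Not trying after two rested retries leaves latency blank. Average only attempts, report refusals by group and week, and check whether counting them as zeros changes your conclusion.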